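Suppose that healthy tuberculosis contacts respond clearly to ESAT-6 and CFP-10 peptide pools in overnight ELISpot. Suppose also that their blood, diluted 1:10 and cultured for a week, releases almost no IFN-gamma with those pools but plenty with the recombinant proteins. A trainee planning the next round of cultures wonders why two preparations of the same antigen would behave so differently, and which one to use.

The pattern is real, but its cause is unsettled. In seven-day diluted blood, most exposed adults respond weakly or not at all to these pools and far more strongly to protein, although the formats agree in overnight ELISpot.

One candidate explanation is that blood proteases destroy the peptides too soon to sustain stimulation. The peptides are undetectable in the supernatant by day 7, while some protein remains. However, the proteins also decline steeply, and the two are detected by different methods, so this does not prove the mechanism. Alternatively, endotoxin in the proteins may be boosting their signal.

The choice of reagent need not wait for an explanation. Since results are mixed across laboratories, the trainee should confirm the pattern in a few known responders and unexposed donors. An irrelevant protein, produced the same way with similar endotoxin, will help reveal nonspecific stimulation, which must be cleared up if present. The next week-long cultures should then use protein at 5 µg/mL, with the pools kept for overnight or isolated-cell assays.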